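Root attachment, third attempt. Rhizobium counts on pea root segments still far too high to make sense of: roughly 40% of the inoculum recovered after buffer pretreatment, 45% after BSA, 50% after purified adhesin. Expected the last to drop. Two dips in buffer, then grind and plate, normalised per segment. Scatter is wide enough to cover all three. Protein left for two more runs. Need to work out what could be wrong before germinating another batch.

My best bet is carryover. Two dips probably leave loose bacteria in the film around the root hairs, swamping any competition. With this scatter, 40, 45 and 50% are the same result. I'll try five washes in 10 ml, a minute each with fixed shaking, moving to a fresh tube each time.

Next likeliest is clumping or cellulose-mediated accumulation, which the adhesin needn't block. For that I'd use a clump-free inoculum, around a million cells per ml, for just 30 minutes. Cut ends could also trap bacteria, so I'll expose intact roots, cut the same zone after washing and normalise by weight. Plating the inoculum at both start and finish will catch growth or a bad titre.

The first run gets no adhesin and only a few seedlings. I'll compare two dips, five washes, and five washes plus a brief vortex, six roots each, plating washes too. Counts that fall and then plateau mean carryover. If they stay high, microscopy should distinguish clumps from loaded ends.

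I'll only spend protein once buffer and BSA replicates are tight enough to show a halving, and then keep it present during binding, in a small volume. If the adhesin self-associates, it might bridge bacteria to the root and hide any blocking, so I'll check a few treated roots for new clumps. If those appear and counts don't drop, I'd block with a different protein that binds the same ligand, if available. If plating stays noisy, the fallback is counting fluorescent bacteria directly on root hairs.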